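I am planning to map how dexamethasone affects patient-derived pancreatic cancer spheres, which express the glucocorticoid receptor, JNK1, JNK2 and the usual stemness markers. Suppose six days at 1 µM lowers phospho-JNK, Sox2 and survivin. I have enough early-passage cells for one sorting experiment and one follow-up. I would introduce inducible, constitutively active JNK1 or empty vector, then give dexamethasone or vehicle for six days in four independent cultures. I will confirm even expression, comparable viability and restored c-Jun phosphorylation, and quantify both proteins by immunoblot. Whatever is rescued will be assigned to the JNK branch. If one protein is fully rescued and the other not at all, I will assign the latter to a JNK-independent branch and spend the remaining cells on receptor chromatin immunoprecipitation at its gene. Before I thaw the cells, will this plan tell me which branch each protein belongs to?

Rescue and failure to rescue carry different weights here. If active JNK1 restores a protein despite dexamethasone, then JNK activity is sufficient to overcome its suppression. Your vehicle groups will show whether the construct merely raises that protein under all conditions, and comparable viability makes selective survival an unlikely explanation. With those results in hand, a provisional assignment to the JNK branch is reasonable.

For a protein that stays low, even expression rules out patchy delivery, four cultures guard against a stray blot, and restored c-Jun phosphorylation shows that the kinase works. But have you replaced all the JNK activity that dexamethasone removed? Your cells also express JNK2, and the usual phospho-JNK antibodies recognise both, so the fall could involve either. The two kinases overlap in function without being interchangeable, and can differ in their partners and their effects on protein stability. Because both phosphorylate c-Jun, JNK1 could restore that readout while leaving a JNK2 function missing.

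Suppose survivin responds to JNK1 while Sox2 needs JNK2. You would see full rescue of survivin and none of Sox2, with every control passing, although both lie downstream of JNK. You would then spend your last cells looking for the receptor at SOX2. Finding nothing would leave you without an explanation, and finding binding could reinforce the wrong one, since occupancy does not establish regulation. I cannot say that the isoforms divide the work this way in your spheres, but nothing you have described excludes it.

So the present plan can identify what JNK1 rescues, but cannot assign the remainder to a JNK-independent branch. Add an inducible active JNK2 arm to the same sort, with dexamethasone, vehicle and the same activity checks, even if each culture must be smaller. If either isoform rescues a protein, place it provisionally downstream of JNK. Reserve the chromatin experiment for a protein that neither rescues. Independence would still be a working interpretation, since a protein might need both, but it would be a much better reason to use those cells.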